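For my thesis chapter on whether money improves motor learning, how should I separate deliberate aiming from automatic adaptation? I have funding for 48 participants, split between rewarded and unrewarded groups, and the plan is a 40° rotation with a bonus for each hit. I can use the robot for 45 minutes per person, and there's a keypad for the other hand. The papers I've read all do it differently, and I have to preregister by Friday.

Have both groups report their aim on the keypad before every reach. Baseline-corrected hand angle minus reported aim estimates automatic adaptation. Reporting takes time and can itself encourage aiming, so keep the procedure identical.

Avoid interleaved "drop your strategy" probes. People sometimes fail to switch, so if money increases aiming, it can appear to increase automatic adaptation too.

I'd run 80 baseline trials, 240 rotation trials, and 24 final no-cursor aftereffect trials aimed straight at the target. Never reward those, and tell participants so. Keep the preceding pause short and equal, because adaptation fades quickly. Practice reporting and no-cursor reaches during baseline, and pilot the timing.

Preregister the group difference in aftereffect as primary, with aiming and report-based adaptation in fixed early and late windows as secondary. Give both groups identical hit feedback and counterbalance rotation direction. With 24 per group, you have 80% power only for effects around d = 0.8, so a null won't exclude modest benefits.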